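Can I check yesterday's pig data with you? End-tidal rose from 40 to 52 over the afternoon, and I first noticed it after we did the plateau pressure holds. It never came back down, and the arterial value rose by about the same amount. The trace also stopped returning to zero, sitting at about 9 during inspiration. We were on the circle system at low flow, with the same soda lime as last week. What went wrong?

Your pig was rebreathing CO2, most likely because the soda lime was exhausted. An inspired value of 9 explains most of the 12 mm Hg rise, and at low flow you depend almost entirely on the absorber. The timing of the holds was probably coincidence, since their effect clears within minutes and wouldn't lift the baseline.

I'd check these in order:

1. Replace the soda lime, even if it looks white, because the indicator can revert overnight. Pack it evenly to prevent channelling.
2. Inspect the one-way valves, especially the expiratory one, for a damp, warped or displaced disc. Dry and reseat or replace it.
3. Check that the canister is seated properly and any absorber bypass is off, particularly if anyone handled the circuit during the holds.

If it recurs, raise fresh gas flow above minute ventilation for a few minutes. Inspired CO2 should fall to nearly zero with an absorber problem, whereas a faulty valve improves much less. If high flow works, keep it up until you can change the canister, watching anaesthetic depth as vapour delivery rises.

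Next time, start with fresh absorbent, log its hours and set an inspired CO2 alarm at 3 to 5 mm Hg. Flag yesterday's afternoon data as truly hypercapnic, especially any pH, haemodynamic or cerebral blood flow measurements.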